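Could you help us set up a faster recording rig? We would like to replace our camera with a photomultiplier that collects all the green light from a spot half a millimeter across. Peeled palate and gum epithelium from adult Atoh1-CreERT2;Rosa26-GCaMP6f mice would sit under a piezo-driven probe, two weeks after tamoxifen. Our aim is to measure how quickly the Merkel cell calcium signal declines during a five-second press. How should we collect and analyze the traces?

A photomultiplier trace is the summed light of every fluorescent cell in the spot. With your cross, only about a tenth of the labeled area in these tissues stains for the Merkel marker keratin 8 (K8). Non-Merkel epithelial cells also respond to compression, with wave-like calcium signals, so your decay time could largely describe them. Summed light cannot be sorted back into cells afterward.

Here is the plan I recommend.

1. Change to VGLUT3-Cre;Rosa26-GCaMP6f, which labels palatal Merkel cells with few other cell bodies.
2. Keep the camera, cropping the field if you need speed. The new driver also labels afferents and scattered gum cells that mostly lack K8, and a photomultiplier would pool those too.
3. Stain whole mounts from both sites for GFP and K8. Score clustered and scattered gum cells separately, and require about 90% of labeled cells in a population to be K8-positive.
4. Outline single cell bodies 9–12 µm across, taking only clustered ones in gum and discarding any that never recover.

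Fit the decline cell by cell in the populations that pass.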